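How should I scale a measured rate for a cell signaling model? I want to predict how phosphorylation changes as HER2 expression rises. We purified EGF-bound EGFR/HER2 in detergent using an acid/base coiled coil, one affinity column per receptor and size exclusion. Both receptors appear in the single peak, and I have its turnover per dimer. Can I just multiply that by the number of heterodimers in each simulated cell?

Measure the EGFR:HER2 molar ratio in your assayed pool before putting that rate into the model. EGF strongly favors EGFR homodimers, which can account for roughly half the dimers even after your purification, without disturbing the single peak or removing either band.

Get the ratio R by calibrated fluorescence or quantitative mass spectrometry. With only those two dimers present, the heterodimer fraction is f = 2/(R + 1). Assay EGFR homodimers under identical conditions, then use k_hetero = [k_obs − (1 − f) × k_homo]/f.

Your prediction depends on the difference between the two rates, and a mixture shrinks that difference. At f = 0.5, k_hetero could lie anywhere from zero to twice your measurement, so propagate the uncertainty through the simulation.

The correction assumes independent species and is untested for these receptors. Cross-check it by replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers while preserving HER2 binding and phosphorylation. Measure that preparation's composition too. Finally, model dimer lifetimes separately, because your complexes are tethered and cellular contacts are transient.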